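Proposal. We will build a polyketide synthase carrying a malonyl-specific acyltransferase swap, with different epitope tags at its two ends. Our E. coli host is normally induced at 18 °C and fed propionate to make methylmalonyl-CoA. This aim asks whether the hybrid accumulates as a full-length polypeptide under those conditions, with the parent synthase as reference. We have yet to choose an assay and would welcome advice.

Review. A new demand on an unchanged feed makes me pause, because a hidden shortage can masquerade as incapacity. Fibroblasts deprived of glucose reportedly put less labelled galactose into lipids, probably for that reason. In this host, scarce malonyl-CoA can make a good hybrid yield mostly methyl product, so judging specificity would require MatC, MatB and fed malonate.

This aim, however, concerns the length of the protein. The shortage may well occur, but whichever extender the enzyme loads, its band will run in the same place. Keep the normal host and feed. Run whole-cell lysates on a low-percentage SDS gel beside the parent, blot for both tags, and look for a band of the expected size carrying both.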